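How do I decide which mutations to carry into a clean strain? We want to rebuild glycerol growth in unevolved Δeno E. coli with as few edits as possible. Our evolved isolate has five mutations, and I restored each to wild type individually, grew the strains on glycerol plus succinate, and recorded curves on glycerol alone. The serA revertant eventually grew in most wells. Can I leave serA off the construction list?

Keep it on the list for now. Your shortlist is only as reliable as the reversion tests, and their starters contained glycerol. That can enrich new mutations that replace the one you removed. Feedback resistance in SerA is particularly easy to regain, so you could omit a needed edit and build a strain that never grows.

Redo the panel from precultures with xylose in place of glycerol. M9 with 40 mM succinate and around 5 to 10 mM xylose is a reasonable first attempt. Support for it is narrow, so check it against your current medium and confirm that the parent keeps its phenotype.

For each revertant, raise about eight colonies independently, wash them three times, and follow them separately in 20 mM glycerol from OD600 0.01 for at least five days. Include supplemented controls, and sequence the full reverted gene in growers.

Retain an edit when its revertant is viable but grows only after mutating again. Consider dropping it when growth is uniform without new mutations. Finally, test the rebuilt strain, because individually dispensable edits may not be dispensable together.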